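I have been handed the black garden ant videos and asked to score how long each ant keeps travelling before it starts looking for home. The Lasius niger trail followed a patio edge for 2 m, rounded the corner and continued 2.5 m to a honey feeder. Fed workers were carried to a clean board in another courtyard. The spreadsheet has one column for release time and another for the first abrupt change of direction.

Subtracting those two columns could cut a whole leg off each journey. These ants rounded a corner on the way out, so their first turn might be that corner replayed, even on a clean board in strange surroundings.

I need the footage after the turn. I will break each path wherever it changes direction by more than 60° for at least 20 cm, then measure each piece from its own beginning. For the second pieces, I will compute Rayleigh's Z = nr², with n ants and mean resultant length r.

If they cluster, I will check the mean's 95% confidence interval against the homeward bearing of the 2 m edge. I will also check the directions from each turn to the release point and to where the nest would be. A match to the edge supports retracing, even if the ant turned only 1–2 m into the 2.5 m stretch. I would then stop the clock where later headings scatter.

This behaviour is known from a harvester ant, so I cannot assume Lasius shares it.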